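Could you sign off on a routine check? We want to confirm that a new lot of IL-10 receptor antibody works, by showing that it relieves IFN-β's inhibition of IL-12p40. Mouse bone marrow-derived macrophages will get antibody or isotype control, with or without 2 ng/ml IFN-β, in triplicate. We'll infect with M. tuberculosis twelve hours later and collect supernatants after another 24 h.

You are judging a reagent by whether it undoes a known effect, but that effect belongs to a particular sequence of events. Give cells a modulator well before their challenge and they may be in a different state when it comes, with a different pathway deciding the net result.

The inhibition you want, which is largely dependent on IL-10, occurs when interferon and bacteria arrive close together. With your gap, expect IFN-β to raise IL-12p40 in the isotype wells. You would have no inhibition to relieve, and might reject a perfectly good antibody.

So change the schedule first. Pretreatment for 8–12 h enhances IL-12p40 and, less strongly, TNF-α, despite raising IL-10, possibly because it primes the cells. Addition at infection suppresses both. Keep your antibody preincubation, but put the IFN-β in with the inoculum. Then calculate the ratio of IFN-β-treated to untreated infected wells separately for antibody and isotype, since blocking IL-10 lifts the baseline too. The isotype ratio should be around 0.3, and a working antibody should move it well towards one. Don't demand complete rescue, because some inhibition remains even in cells with no IL-10.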